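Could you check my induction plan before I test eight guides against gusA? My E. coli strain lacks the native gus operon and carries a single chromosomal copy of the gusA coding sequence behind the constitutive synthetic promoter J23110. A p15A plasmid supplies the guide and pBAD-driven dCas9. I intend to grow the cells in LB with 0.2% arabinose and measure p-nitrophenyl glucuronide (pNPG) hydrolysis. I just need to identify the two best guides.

Your plan is sound, so use the 0.2% arabinose. That dose causes trouble when gusA has its native promoter, where it can depress expression, probably by catabolite repression, and leave too little signal for comparing guides. There I would omit the sugar and rely on leaky dCas9 expression. Your copy runs from J23110, which is not under catabolite control, so that concern does not apply.

1. Grow replicate cultures of the eight guide strains and a no-guide strain in selective LB, all with 0.2% arabinose. Allow several doublings so that existing enzyme is diluted out.
2. Harvest at similar densities, wash, record OD600, and permeabilize with SDS and chloroform.
3. Add 20 µL of cells to 80 µL of 1.25 mM pNPG in 20 mM HEPES and 150 mM NaCl, pH 7.5. Read A405 each minute at 37°C.
4. Calculate activity as 1000 × linear slope per minute / (0.02 mL × OD600).

Divide the no-guide activity by each guide's activity, and keep the two guides with the largest ratios.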